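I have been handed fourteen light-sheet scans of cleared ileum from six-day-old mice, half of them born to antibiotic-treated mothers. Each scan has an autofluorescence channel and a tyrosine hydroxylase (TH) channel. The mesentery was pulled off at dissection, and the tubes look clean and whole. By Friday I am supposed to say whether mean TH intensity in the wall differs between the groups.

Before I average anything, I need to know that each tube still has its whole wall. Handling can strip off the outer muscle, and the myenteric plexus goes with it. The submucosa underneath then looks like a normal surface by eye, and very nearly so in micrographs. If I simply outlined the middle of each tube, I could mistake a lost layer of nerves for an antibiotic effect.

An outline drawn with TH hidden could also retain mesenteric axon bundles pressed against the wall, and those are bright enough to raise the mean.

I will confirm that the pieces came from matching positions and were processed together, then have the filenames coded and work in this order.

1. I will build 3D surfaces of each entire segment from both channels in Imaris.
2. I will color the layers separately and turn each model, looking on all sides for ledges where muscle stops.
3. With TH showing, I will verify both the myenteric and submucosal plexuses, opening slices wherever I am unsure. Dim staining under intact muscle stays, since it could be the effect we want.
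4. I will keep only complete wall and drop any segment without it.
5. I will trace bundles arriving from outside and cut them away. A brightness cutoff could take plexus too.
6. I will remove the lumen and mucosa, whose contents and dopaminergic cells can contribute nonsympathetic signal.
7. I will mask the original TH channel with what remains and divide summed intensity by mask volume.

Afterward I will recheck the masks in 3D, compare the fraction excluded in each group, and shift the cuts slightly to see whether the answer holds. Neither bias has been quantified, so I will also calculate untrimmed values. Any claim about fewer fibers will need fiber length from the same masks, because intensity also depends on TH content per axon.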